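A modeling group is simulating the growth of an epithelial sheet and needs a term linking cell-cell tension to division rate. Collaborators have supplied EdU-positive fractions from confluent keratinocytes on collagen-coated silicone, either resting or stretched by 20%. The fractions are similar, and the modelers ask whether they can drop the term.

Consider how strain reaches a junction. It passes through matrix adhesions, where it can activate growth-promoting focal adhesion kinase (FAK), even when those adhesions are barely visible.

As a simple model, let matrix signaling multiply proliferation by M and junctional load multiply it by J. Then:

R = stretched EdU fraction / static EdU fraction = M × J.

An R of one implies only that J = 1/M, so these data cannot justify dropping the term.

To estimate J, bring M toward one. Give both chambers PF-573228, starting at 10 µM, from two hours before stretch through labeling. Verify that it prevents the rise in basal FAK Tyr925 phosphorylation. Now R approximates J.

To establish that J depends on junctions, compare α-catenin and control knockdowns under the same inhibition. Losing α-catenin should return R toward one. Compare log R, including a vehicle group, over at least four independent experiments.

Findings vary among labs, and J can exceed one, so check the estimate with another FAK block. It describes a response to applied strain, since junctional force remains unmeasured.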